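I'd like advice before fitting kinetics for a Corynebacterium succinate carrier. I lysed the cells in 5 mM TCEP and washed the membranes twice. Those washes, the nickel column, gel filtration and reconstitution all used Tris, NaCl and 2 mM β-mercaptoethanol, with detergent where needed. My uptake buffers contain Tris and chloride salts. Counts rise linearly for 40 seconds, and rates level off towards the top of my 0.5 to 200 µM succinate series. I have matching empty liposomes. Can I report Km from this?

Go ahead with an ordinary Michaelis–Menten fit. Subtract the empty-liposome counts at each concentration, convert to moles using the specific activity, and take slopes within the linear period. Fit v = Vmax × S/(Km + S) by nonlinear regression, where v is the initial rate and S is the succinate concentration. Inspect the residuals, and report Km with its confidence interval, the pH and the sodium concentrations.

A buffer can distort this measurement when it contains a large excess of something bearing the groups that the carrier recognises. TCEP, with its three carboxylates, can shut down dicarboxylate uptake if several millimolar is present during transport, whether added deliberately or carried over with the protein.

In your preparation, TCEP was confined to lysis. Two membrane washes and two columns in other buffers leave a negligible amount. The β-mercaptoethanol that replaced it has no carboxylates, and neither do Tris and chloride. You therefore have no reason to titrate TCEP or remake the protein, and the rates you already have are suitable for fitting.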